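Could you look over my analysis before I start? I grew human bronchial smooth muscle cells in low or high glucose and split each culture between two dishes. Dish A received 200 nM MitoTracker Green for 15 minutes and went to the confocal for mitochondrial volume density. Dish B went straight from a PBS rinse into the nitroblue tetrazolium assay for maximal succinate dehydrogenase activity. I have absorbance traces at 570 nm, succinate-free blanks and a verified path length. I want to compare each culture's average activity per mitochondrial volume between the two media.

You can use the ordinary calculation. MitoTracker Green is a concern when activity is recorded from cells that have been loaded with it, since it can lower the rate even after washing. Your rates come from dish B, which never met the dye, so they need no correction or repetition on that account.

1. Fit the linear part of each cell's trace, usually about the first eight minutes, using a region that leaves out the nucleus.
2. Subtract the slope of the matching succinate-free blank.
3. Divide the net change in optical density per minute by the product of 26,478 M⁻¹ cm⁻¹ and your path length in centimetres. This gives formazan production in moles per litre per minute.
4. Average those rates for each dish B, and divide by the mean volume density of its partner dish A.
5. Compare the ratios between glucose conditions, with independent cultures as your replicates.

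These ratios are the population averages you wanted. Describe them as enzyme capacity per mitochondrial volume, since the assay does not report how fast the cells were respiring in either medium.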